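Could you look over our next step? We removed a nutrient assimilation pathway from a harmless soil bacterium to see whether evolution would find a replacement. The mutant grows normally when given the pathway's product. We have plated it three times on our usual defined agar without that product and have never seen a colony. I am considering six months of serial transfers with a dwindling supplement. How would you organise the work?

I would first spend two weeks supplying much more of the nutrient that the pathway assimilated. Your agar was formulated for efficient native enzymes. An enzyme recruited from another job may need several times as much substrate, so all three attempts could have failed even with suitable mutants present.

1. Find the highest substrate concentration your wild type tolerates. Pour a series from the usual level up to that limit, including about fivefold if possible.
2. Apply roughly 10⁷ washed cells to each plate and incubate at the normal growth temperature for at least eight days.
3. Collect colonies throughout, and sequence them for both mutations and amplifications.
4. Recreate the changes individually and in combination, and compare their growth rates with the wild type's across the series.
5. Delete the suspected replacement route from the parent and select again on the productive agar. Loss of suppressors indicates dependence on it.

This may fail if the substrate is toxic, another step is limiting, or no enzyme can do the chemistry. Consider serial transfers only after the series comes up empty, and state its range when reporting.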